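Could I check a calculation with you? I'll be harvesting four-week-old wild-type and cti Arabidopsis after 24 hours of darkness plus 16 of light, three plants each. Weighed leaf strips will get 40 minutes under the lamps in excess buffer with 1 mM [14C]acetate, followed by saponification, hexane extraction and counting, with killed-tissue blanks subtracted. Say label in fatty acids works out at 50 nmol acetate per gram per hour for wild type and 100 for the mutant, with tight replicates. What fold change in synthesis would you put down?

The ratio of labelling rates equals the ratio of synthesis rates provided that the precursor is similarly labelled in both genotypes. Unlabelled acetate in the leaves could upset this, but wild type would need twice the mutant's dilution to create the whole effect. Leaf acetate is roughly tens to hundreds of nanomoles per gram, so 50 mg of strips would bring a few to a few tens of nanomoles, against 1,000 in each millilitre of buffer. Cut strips exchange acetate readily, making such unequal dilution unlikely. Depletion is also negligible, since the same amount of mutant tissue would incorporate only about 3 nmol in 40 minutes.

Unlabelled acetyl-CoA from pyruvate still contributes, so the figures underestimate total synthesis. However, CTI proteins act on acetyl-CoA carboxylase, downstream of where the two sources merge, and there is no particular reason to expect a twofold change in their mixture.

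The value to put down is 100 divided by 50, or a twofold higher rate of fatty acid synthesis in the mutant, measured as [14C]acetate incorporation per gram of fresh weight under these conditions.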